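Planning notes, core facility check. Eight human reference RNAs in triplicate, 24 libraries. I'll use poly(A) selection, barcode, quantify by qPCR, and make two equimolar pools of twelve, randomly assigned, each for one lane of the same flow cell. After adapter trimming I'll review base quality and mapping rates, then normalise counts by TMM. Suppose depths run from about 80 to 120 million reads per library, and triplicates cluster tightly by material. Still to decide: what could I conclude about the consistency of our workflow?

Following the RNA through the workflow, the first loss comes at poly(A) selection, which leaves behind non-polyadenylated transcripts and the 5′ portions of broken ones. Reverse transcription, cleanup and PCR then favour certain lengths and base compositions. These losses can be substantial, but when shared by all libraries they limit accuracy and coverage without harming repeatability.

Next, qPCR and pooling set each library's share of a lane, and lane yield sets its depth. Unequal lanes could contribute to the spread, but the whole range is only 1.5-fold, which TMM readily handles. Counting noise at 80 million reads is only about 22% greater than at 120 million, and matters mainly for scarce transcripts. Random assignment also guards against lane tracking material. Finally, trimming and mapping discard short or unplaceable reads, and uneven losses would appear in the planned review.

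The results would support a consistent workflow for polyadenylated RNA within this run: pooling was reasonably even, and technical variation from selection onwards was small relative to the differences between materials. Reporting the variation within triplicates would put a number on that precision. The conclusion would not extend to extraction, absolute accuracy or consistency between runs.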